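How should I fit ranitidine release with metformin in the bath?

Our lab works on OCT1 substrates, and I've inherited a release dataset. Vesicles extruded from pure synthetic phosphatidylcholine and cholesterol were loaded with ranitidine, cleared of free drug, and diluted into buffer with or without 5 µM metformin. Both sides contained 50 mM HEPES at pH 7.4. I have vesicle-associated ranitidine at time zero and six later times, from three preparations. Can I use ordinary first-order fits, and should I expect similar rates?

Curves like yours arise when trapped drug partitions into the bilayer, crosses it, and escapes into a much larger volume. As long as the outside concentration stays low, the rate is proportional to what remains, which gives an exponential decline.

A second drug would deserve special attention if you were using cells rich in OCT1. There, an added substrate can inhibit efflux and roughly double probe retention within two minutes, even far below its uptake Km. A lack of uptake inhibition is no reassurance either. The evidence covers very little chemical ground, and blockage from inside is only a proposed explanation, so in cells you would test each pair directly against buffer and empty-vector controls.

Your membranes contain only lipid, so there is no transporter for metformin to block or stimulate. At 5 µM it should also have negligible effects on pH and osmotic balance. Expect similar rates and use the ordinary analysis.

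1. Subtract the assay blank and divide each value by its own time-zero value to obtain the fraction remaining, F.

2. Fit F = exp(−kt) separately for each condition in each preparation. If the dilution leaves an appreciable amount associated with the vesicles at equilibrium, use F = P + (1 − P) × exp(−kt), where P is that plateau.

3. Look at the residuals. Systematic curvature can reflect mixed vesicle sizes or multiple bilayers, while an initial burst can come from surface-bound drug.

4. Convert each rate constant into a half-time using 0.693/k.

5. Calculate ln(k_metformin/k_buffer) within each preparation. Take the mean and its confidence interval across the three preparations, then exponentiate to report a rate ratio.

That ratio should be close to one. If it is, and the interval is narrow enough for your purpose, you can report a shared rate constant for passive ranitidine release from this formulation.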